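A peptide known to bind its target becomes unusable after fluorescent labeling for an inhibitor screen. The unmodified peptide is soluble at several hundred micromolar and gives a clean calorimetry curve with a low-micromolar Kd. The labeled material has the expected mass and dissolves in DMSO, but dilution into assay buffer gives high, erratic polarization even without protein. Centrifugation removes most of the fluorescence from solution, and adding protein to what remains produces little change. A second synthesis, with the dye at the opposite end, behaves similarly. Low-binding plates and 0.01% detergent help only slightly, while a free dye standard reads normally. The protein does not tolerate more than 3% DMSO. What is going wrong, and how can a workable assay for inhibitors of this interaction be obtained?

The labeled peptide is almost certainly aggregating. High polarization without protein and fluorescence that pellets both indicate particles, and failure at both ends points to the dye's hydrophobicity or charge rather than its position.

The tracer only needs to bind the same site. If another partner binds there, ideally more tightly, I would label its peptide, keeping boundaries known to bind, since a different sequence may tolerate the dye. Your unlabeled peptide becomes the displacement control. Confirm hits against the original partner, for instance by pull-down, because contacts may differ.

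Otherwise, remake the tracer with a hydrophilic, sulfonated dye, such as Alexa Fluor 488 or sulfo-Cy5, on a short PEG spacer. Check the net charge first, because an anionic dye can neutralize a cationic peptide and make it less soluble. If necessary, add two or three charged residues outside the binding motif. Ordering the peptide with a single cysteine lets you try several dyes from one batch.

Then validate either tracer in this order:

- Dilute from DMSO directly to 5 to 20 nM in buffer with 0.01% detergent, avoiding concentrated aqueous intermediates. Polarization should be low and steady, and fluorescence should survive centrifugation.
- Titrate protein to about ten times the Kd, looking for affinity roughly in line with that sequence's unlabeled value.
- With protein near the tracer's Kd, confirm that your original unlabeled peptide returns polarization to baseline.
- Screen at a fixed 1 to 2% DMSO once Z′ exceeds 0.5.

If the new tracer also aggregates, use biotinylated peptide and tagged protein in AlphaScreen or TR-FRET, which keeps the dye off the peptide. For a small compound set, SPR competition or calorimetry with the unmodified peptide avoids fluorescent labeling altogether.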